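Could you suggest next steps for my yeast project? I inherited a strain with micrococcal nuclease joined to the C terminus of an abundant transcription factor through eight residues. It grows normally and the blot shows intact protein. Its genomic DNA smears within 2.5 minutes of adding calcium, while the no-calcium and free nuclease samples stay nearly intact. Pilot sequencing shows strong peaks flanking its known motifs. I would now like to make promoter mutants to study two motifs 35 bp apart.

A tethered nuclease reports binding only if it can reach DNA from the terminus that carries it. A short linker can be a problem when another domain holds that terminus away, which is why about 33 residues is the default for an untested fusion. Your strain already gives calcium-dependent cutting beyond the control, with peaks at the right motifs. It reaches DNA, so keep it and proceed.

1. Mutate each motif separately, and both together, in this strain.
2. Sample between 10 and 60 seconds after calcium addition. Use the time with the best signal over background at known sites, probably 30–40 seconds.
3. Multiply the fragment-end count at each base by genome size divided by mapped fragments. Subtract the free nuclease track, scaled the same way.
4. Average strong, isolated motifs in a common orientation to obtain the pattern made by one bound site.
5. Compare that pattern with your promoter, and see which cuts disappear in each mutant.

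There is no reason to rebuild the fusion first.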